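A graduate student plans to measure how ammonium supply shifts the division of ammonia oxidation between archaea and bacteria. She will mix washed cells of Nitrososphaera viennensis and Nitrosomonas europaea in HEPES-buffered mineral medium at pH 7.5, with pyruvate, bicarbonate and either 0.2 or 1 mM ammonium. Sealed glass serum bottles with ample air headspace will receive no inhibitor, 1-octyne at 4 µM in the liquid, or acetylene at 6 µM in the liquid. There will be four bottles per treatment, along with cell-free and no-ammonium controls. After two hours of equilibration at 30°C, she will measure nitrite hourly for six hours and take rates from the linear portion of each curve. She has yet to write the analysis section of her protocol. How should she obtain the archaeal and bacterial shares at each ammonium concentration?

Both organisms turn ammonia into nitrite, so their contributions can be separated only if octyne stops one while sparing the other. That selectivity depends on concentration. A few micromolar inactivates the bacterial ammonia monooxygenase, and going to tens of micromolar adds little except a risk of inhibiting N. viennensis too. At 4 µM, with two hours to act, she can expect the bacteria to be silenced and the archaea essentially unaffected. Partitioning into the headspace does not undermine this, because the stated concentration is already the one in the liquid.

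We should next ask whether the archaea would speed up once their competitors stop, which would inflate their apparent share. They should be near saturation even at 0.2 mM ammonium, so sparing extra substrate gains them little, and six hours allows little growth. N. europaea has a much lower affinity and could slow as ammonium is consumed, but using the linear portion of each curve deals with that. Pyruvate scavenges the peroxide that could otherwise make the archaea depend on their neighbours, while the buffer and headspace guard against acidification and oxygen shortage.

The usual subtraction is therefore very likely to be sound, and she should use it. She should fit a slope of nitrite against time for each bottle, then average the four slopes in each treatment. At each ammonium concentration, call the uninhibited mean U, the octyne mean O and the acetylene mean A. Acetylene stops both organisms, so total ammonia oxidation is U minus A. The archaeal rate is O minus A, and the bacterial rate is U minus O. Dividing each by the total gives its share.

For illustration, if U, O and A were 10, 4 and 0 µM per hour, the shares would be 40% archaeal and 60% bacterial. Their uncertainty comes from propagating the variation among bottles through the same calculation. She should report the rates beside the shares, because the archaeal share may fall at 1 mM simply through the bacteria speeding up.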